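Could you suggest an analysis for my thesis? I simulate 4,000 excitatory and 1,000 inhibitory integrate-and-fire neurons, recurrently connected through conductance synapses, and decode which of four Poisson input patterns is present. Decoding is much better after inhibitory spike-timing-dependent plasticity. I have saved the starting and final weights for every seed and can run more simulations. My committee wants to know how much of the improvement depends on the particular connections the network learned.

Compare your trained network with a never-trained random one set to the same final excitation/inhibition balance. Stronger inhibition alone can deliver almost the whole improvement. Shuffling cannot settle this, since it can strip inhibition from strongly driven cells and cause a failure of its own.

For the starting and final networks, compute

g = (G_I × τ_I × |V_rest − V_I|)/(G_E × τ_E × |V_rest − V_E|),

where G is mean peak conductance including weights, τ is decay time, V_rest is resting potential, and V_I and V_E are reversal potentials.

Sample weights from your starting distribution, scale the inhibitory ones by g_trained/g_initial, and run the same inputs without plasticity. Confirm that rates, interval variability, correlations and leading principal component variance resemble the trained network's, adjusting g on those measures if necessary.

Give each frozen network its own readout. From held-out accuracy, report F = (trained − matched)/(trained − initial) with an interval across seeds. This tells your committee what fraction balance cannot explain. Repeat with more similar patterns, because scores near ceiling can hide a structural benefit.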